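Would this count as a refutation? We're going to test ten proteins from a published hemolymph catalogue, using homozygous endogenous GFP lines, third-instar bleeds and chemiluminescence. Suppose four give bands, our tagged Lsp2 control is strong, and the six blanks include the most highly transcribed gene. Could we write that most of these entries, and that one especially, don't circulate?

Best answer: Your claim would rest on not finding things. An empty search carries weight only to the extent that it would have succeeded had the thing been there, and finding something conspicuous doesn't measure that.

Lsp2 is very conspicuous. Across circulating proteins generally, this blot can miss half or more, probably because of what tagging, processing and background do to the signal. You might be contradicting ten correct entries. Your top gene is no exception, as the little evidence available doesn't tie detection to transcript abundance.

Write "not detected, inconclusive" for the six. To say more, blot at least five independently proven circulating proteins with comparable tags and a similar spread of abundance, size and processing. Include untagged and intracellular GFP larvae, apply one scoring rule, and report the panel's detection rate, failures included, with its Wilson interval. Four of ten casts doubt on the catalogue only if that matched panel does much better.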